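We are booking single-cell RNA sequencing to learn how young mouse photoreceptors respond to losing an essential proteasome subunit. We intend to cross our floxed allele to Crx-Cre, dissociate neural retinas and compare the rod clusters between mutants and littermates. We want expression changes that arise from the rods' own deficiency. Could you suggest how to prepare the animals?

Start with the driver, because selecting rod clusters cannot remove responses to damage elsewhere. Two lines share that name, and the 12-kb one also deletes in pigment epithelium. When it removes HSP90β from HSP90α-deficient mice, retinas develop whorls and growth suffers. With the 219-kb BAC-Crx-Cre, growth and early layers are preserved, though most outer segments remain unbuilt. That difference is known for HSP90, without being established for proteasome subunits. Use verified BAC animals, and stain retinal sections to confirm that photoreceptors lack the subunit before you sequence.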